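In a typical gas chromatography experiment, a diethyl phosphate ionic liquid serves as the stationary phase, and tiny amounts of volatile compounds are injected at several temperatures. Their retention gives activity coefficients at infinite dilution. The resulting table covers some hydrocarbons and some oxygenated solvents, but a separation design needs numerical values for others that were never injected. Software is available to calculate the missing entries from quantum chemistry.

Choose the COSMO-RS level separately for each solute family, and include the cheapest among the candidates. The reason follows from what retention measures:

ln γ∞ = Δμ/RT,

where Δμ is the solute's chemical potential in the ionic liquid, without the ideal mixing term, minus that in its pure liquid. An error δ in Δμ multiplies γ∞ by exp(δ/RT), so about 6 kJ/mol makes a factor of ten.

Similar solutes share similar interactions and hence similar errors. Finer quantum chemistry need not shrink δ, probably because the interaction model limits accuracy. For hydrocarbons in these liquids, expect BP-SVP-AM1 to be closest though low, BP-TZVP to be lower, and BP-TZVPD-FINE to put alkanes about ten times too high. FINE tends to be best for alcohols, ketones and ethers.

The procedure follows.

1. Calculate the measured solutes at all three levels, with solute and ion files matching each parametrization. BP-SVP-AM1 requires AM1 geometries followed by BP/SVP COSMO single points.
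2. Match the experimental basis. Counting ions separately halves the dilute solute's mole fraction at unchanged activity, which doubles γ∞. Divide by two unless the software already has.
3. Form e = ln(predicted/measured), which estimates δ/RT. For each family, compute the bias, Σe/n, and the root mean square, √(Σe²/n). Take the level with the smallest root mean square. Percentage errors would favor low predictions, which can never miss by more than 100%.
4. Compare slopes of ln γ∞ against 1/T separately, since their signs can be wrong. Correct ranking cannot validate magnitudes, because a shared δ preserves order.
5. Keep the measured entries, fill the gaps, and test the design against a remaining error of about twofold.

This ordering rests on pyrrolidinium and morpholinium salts, and findings elsewhere are mixed. Check it for your cation, and benchmark afresh for another anion or parametrization release.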